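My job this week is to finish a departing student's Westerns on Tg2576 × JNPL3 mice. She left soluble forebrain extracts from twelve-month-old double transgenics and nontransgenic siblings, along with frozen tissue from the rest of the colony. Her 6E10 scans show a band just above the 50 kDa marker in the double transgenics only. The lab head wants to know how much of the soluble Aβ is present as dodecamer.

What would her siblings' blank lanes actually prove? They lack both transgenes, so the band could depend on either. Mutant human tau mice with no human APP can show a 6E10 band around 55 kDa, too close to a dodecamer to distinguish by size. That evidence is slight, comes from PS19 and does not prove tau is responsible, so I must check JNPL3 myself.

I will find JNPL3-only forebrain of the same age, extract it her way and load it next to the doubles, with Tg2576-only, nontransgenic and synthetic Aβ lanes. A secondary-only copy will check for IgG heavy chain. A total human tau copy will show where tau runs and whether my control has at least as much as the doubles, which it must for a blank to reassure me.

Should JNPL3 alone give a 6E10-dependent band at tau's position, I will withhold the whole corresponding band from the Aβ total, without attempting subtraction. Identification would then need tau immunodepletion against a mock, and recovery with Aβ40 or Aβ42 end-specific antibodies.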